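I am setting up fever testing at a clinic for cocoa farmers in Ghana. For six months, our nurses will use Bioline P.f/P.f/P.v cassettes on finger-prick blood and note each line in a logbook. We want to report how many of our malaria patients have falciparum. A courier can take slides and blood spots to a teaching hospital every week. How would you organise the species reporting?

Send a sample for expert microscopy or four-species PCR whenever the falciparum pLDH line, T2, is the only test line. On your cassette, some malariae and ovale infections look exactly like that, so trusting the label could inflate your count.

Ask the hospital to test your kit lots with PCR-confirmed blood of both species, as the picture is not uniform across laboratories.

Have the nurses treat these farmers at once with falciparum cover, pencil in "malaria, species pending", and add them to the falciparum tally only when the hospital confirms it.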